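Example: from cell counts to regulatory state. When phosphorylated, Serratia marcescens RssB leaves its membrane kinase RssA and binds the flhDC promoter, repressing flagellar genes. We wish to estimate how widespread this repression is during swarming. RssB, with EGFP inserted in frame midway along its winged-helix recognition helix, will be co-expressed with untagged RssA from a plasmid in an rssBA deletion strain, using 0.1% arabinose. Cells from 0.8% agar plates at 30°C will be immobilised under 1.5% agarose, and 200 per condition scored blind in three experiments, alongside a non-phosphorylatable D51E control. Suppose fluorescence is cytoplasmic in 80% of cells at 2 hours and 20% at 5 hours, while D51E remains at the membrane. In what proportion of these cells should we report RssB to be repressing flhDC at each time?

Let's draw the chain we would be relying on. RssB is phosphorylated, leaves RssA, binds the flhDC promoter and represses it. Our microscope sees the departure from the membrane, so we need to ask whether this protein can complete the remaining steps.

A bulky tag is often tolerated at a terminus or in a flexible loop. Here, though, we have put about 27 kDa of EGFP midway along the recognition helix, the element that must sit in the DNA's major groove to read the promoter. Keeping the reading frame lets the protein be made, but the helix is split and a barrel occupies its binding face. To preserve our interpretation, the fusion would need near-normal promoter binding, and almost complete loss is much more likely. The strain is deleted for rssBA, so there is no native RssB to do the job instead.

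Doesn't the control reassure us? Phosphorylation happens on the separate receiver domain, which can still dock on RssA and be released. D51E staying at the membrane argues that the cytoplasmic signal depends on phosphorylation, and against its being merely cleaved EGFP or overflow from excess expression. It tells us nothing about DNA binding. We can get a convincing localisation switch from a protein that represses nothing.

So we should not report 80% and 20% repression. Those are the proportions with cytoplasmic fusion, consistent with more phosphorylation at 2 hours than at 5. The expected proportion in which RssB represses flhDC is essentially zero at both times, as an inference from the construct. We also can't transfer the counts to wild type, since losing repression may alter swarming and its timing. To get that estimate, we should move EGFP to a terminus, confirm that it restores flhDC repression and swarming timing as untagged RssB does, and score localisation alongside a short-lived flhDC transcriptional reporter.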